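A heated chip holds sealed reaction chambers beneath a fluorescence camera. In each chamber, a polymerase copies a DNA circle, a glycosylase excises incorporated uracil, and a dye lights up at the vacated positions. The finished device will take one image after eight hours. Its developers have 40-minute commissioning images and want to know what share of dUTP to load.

Choosing from the 40-minute images would load far too much dUTP. Write signal as labeled sites times brightness per label. Possible sites equal f times the dUTP plus dTTP consumed, where f = dUTP/(dUTP + dTTP). Large f supplies sites quickly and leads for roughly 100 minutes. Sparse labels accumulate slowly but probably quench less, and fractions below about 2% eventually win.

This unproven model cannot locate the optimum. Therefore, load 0, 0.5, 1, 2, 10 and 100% at a fixed total, subtract the zero chamber, and choose from the eight-hour image.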